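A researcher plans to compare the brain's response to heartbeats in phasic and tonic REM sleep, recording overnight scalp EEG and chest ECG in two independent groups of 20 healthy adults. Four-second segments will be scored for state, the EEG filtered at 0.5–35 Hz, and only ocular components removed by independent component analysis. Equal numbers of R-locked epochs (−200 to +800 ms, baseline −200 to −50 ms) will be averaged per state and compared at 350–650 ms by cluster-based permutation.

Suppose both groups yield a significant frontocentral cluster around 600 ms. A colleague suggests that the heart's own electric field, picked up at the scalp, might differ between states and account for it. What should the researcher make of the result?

Scalp electrodes record any voltage that reaches them, and R-locked averaging preserves the heart's field just as faithfully as a cortical response. Removing only ocular components leaves that field in, and replication cannot exclude it, because a systematic artefact would replicate too. So I need to ask how much of it could differ between states at 600 ms.

The cardiac field is largest during the QRS complex and T wave. At sleeping heart rates, the T wave is over by roughly 400 to 450 ms after R, and with beats about a second apart, the next P wave starts at around 800 ms. The cluster therefore falls in the electrically quietest part of the cycle. For the next beat to intrude, many intervals would have to shorten to about 800 ms or less, and unequally between states. Phasic REM brings brief accelerations, but the average difference is usually small. If there were no neural difference, I would expect a cardiac artefact to be strongest near the T wave, with a broad gradient across the head and a matching difference in the chest ECG. An isolated late frontocentral cluster fits that poorly.

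I also wonder about the baseline, which contains the P wave. A state difference there would shift the whole corrected epoch, so it should appear across the tested window instead of mainly near its end. Residual eye movements are more plentiful in phasic REM, but they are not tightly locked to heartbeats and should mostly add noise.

I would read the result as a replicated difference in heartbeat-related brain activity between phasic and tonic REM, with the cardiac field an unlikely explanation. The researcher can answer the colleague from the existing recordings by comparing R–R intervals and identically processed ECG averages between states, and checking whether any ECG difference tracks the EEG effect across participants. I expect the cluster to survive those checks.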